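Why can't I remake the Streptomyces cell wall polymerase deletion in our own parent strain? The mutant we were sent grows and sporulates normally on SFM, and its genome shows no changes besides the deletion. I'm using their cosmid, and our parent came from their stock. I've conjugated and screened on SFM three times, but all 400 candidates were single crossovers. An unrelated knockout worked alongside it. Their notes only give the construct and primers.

My best bet is that the mutant can grow on SFM once established but struggles to arise there, which can happen even with a backup enzyme. A clean genome doesn't exclude physiological adaptation, so ask whoever made it exactly which media and steps they used.

1. New mutants may lyse or be outgrown. Conjugate as usual, then passage several single crossovers on LPMA, a soft agar with 20% sucrose, magnesium and horse serum, selecting only the deletion marker. R2YE (10% sucrose) is an alternative. Stay on sucrose through screening, since the gene is lost at the second crossover. Plate fragmented mycelium as well as spores, and pick tiny, late colonies for two weeks. Confirm by PCR that no intact copy remains, then return promptly to SFM, as prolonged osmotic stress can select wall-deficient variants.
2. Your cosmid may have lost a flank, allowing integration but no replacement. Sequence the prep from your donor.
3. The second crossover may simply be rare. Allow two or three rounds of sporulation without kanamycin, then replica plate a few thousand colonies.
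4. A suppressor may have been missed, or your parent may have drifted. Check their reads for duplications and insertion sequences, and compare with your own stock.

Sucrose may not help for your gene. To separate these, resolve the same single crossovers on SFM and sucrose medium, with and without a second gene copy. Rescue by sucrose or the extra copy points to a survival problem, while failure everywhere points to the cosmid or recombination.

As a fallback, delete the gene with an inducible copy present, then withdraw the inducer gradually under osmotic support.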